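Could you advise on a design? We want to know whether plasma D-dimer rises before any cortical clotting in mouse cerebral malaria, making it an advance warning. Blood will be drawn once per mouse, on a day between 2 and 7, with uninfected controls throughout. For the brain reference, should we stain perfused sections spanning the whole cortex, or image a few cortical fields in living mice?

Repeated bleeding could disturb coagulation, but one draw per mouse removes that concern.

Look instead at the reference that gets washed before it is read. Washing strips weakly attached material, much as rinsing seedling roots sheds bacterial clumps and makes strong colonisers seem poor. Your weakly attached material is the first coagula, which travel and dissolve. Perfusion probably removes them, postponing apparent onset and crediting D-dimer with a head start it may not have.

Choose live imaging, because onset must be timed without perfusion. Avoid heparin, inject fluorescent fibrinogen 48 and 24 hours beforehand, and examine four to six sites by two-photon microscopy through thinned skull. Record for 15–45 minutes to catch passing clots. Compare the D-dimer rise with the first excess of coagula over controls, moving ones included, and limit your claim to superficial cortex.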